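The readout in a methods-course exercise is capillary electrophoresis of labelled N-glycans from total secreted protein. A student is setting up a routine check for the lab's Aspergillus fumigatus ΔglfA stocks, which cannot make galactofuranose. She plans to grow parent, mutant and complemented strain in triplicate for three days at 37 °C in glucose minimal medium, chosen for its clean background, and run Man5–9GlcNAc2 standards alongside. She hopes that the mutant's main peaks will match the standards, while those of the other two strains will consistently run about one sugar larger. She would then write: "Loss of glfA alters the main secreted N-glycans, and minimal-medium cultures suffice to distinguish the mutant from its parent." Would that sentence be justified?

The sentence makes two claims: that losing glfA changes the main secreted N-glycans, and that the change is visible in minimal medium. Without UDP-galactopyranose mutase, the mutant cannot add galactofuranose to its oligomannose glycans, so peaks matching Man5–9GlcNAc2 are a reasonable expectation.

The first risk is that the parent carries little galactofuranose under these conditions, either because the medium limits its addition or because secreted enzymes remove it over three days. That would make the strains look alike. It could spoil the experiment, but a consistent shift in the parent and complemented strain would show that enough difference survives. Clear profiles would likewise settle whether the medium yields enough protein.

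A second risk is that the shift reflects an unrelated mutation or electrophoretic drift. Restoration by complementation answers the former, while drift would not plausibly follow genotype across nine cultures with standards run alongside.

Next comes the identity of the extra sugar. Mobility alone cannot establish whether it is galactofuranose or another mannose, and a ladder shifted by one hexose may overlap the original. However, the sentence names no residue, and a reproducible displacement of the main peaks distinguishes the strains even with some overlap. Enzymatic digestion would therefore address a claim she is not making.

Finally, the mutant may grow more slowly or secrete a different mixture of proteins, which could contribute to the pooled profile. That would still be a consequence of losing glfA, and the wording concerns secreted N-glycans as a whole, without specifying a mechanism or a particular protein.

None of these possibilities undermines either claim. If the hoped-for pattern appears across the triplicates, the sentence is justified, and the check should go ahead as planned.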